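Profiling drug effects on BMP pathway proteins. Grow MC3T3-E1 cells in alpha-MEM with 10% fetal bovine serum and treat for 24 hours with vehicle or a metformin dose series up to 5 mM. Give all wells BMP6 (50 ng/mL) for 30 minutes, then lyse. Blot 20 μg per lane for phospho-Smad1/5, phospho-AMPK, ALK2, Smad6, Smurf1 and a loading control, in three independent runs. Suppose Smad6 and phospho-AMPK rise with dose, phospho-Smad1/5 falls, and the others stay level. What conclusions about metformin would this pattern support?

The pattern would support the conclusion that metformin dose-dependently activates AMPK, raises Smad6 protein and weakens BMP6-stimulated Smad1/5 phosphorylation in MC3T3-E1 cells, without changing the abundance of ALK2 or Smurf1. It would make Smad6 a good candidate for mediating the inhibition.

Smad6 is itself a BMP feedback target, so it is natural to ask whether the BMP6 pulse caused its rise. However, every well, including vehicle, receives the same BMP6 for the same time, so that contribution is already in the baseline. To create a trend with dose, metformin would have to amplify the feedback response within 30 minutes, which leaves little time for transcription and protein accumulation. Phospho-Smad1/5 also falls with dose, which would predict less BMP-driven Smad6 in the treated wells. The increase can therefore be attributed to the 24 hours of metformin.

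The remaining bands fit a coherent explanation. Metformin inhibits mitochondrial complex I at these concentrations, creating the energy stress that increases AMPK phosphorylation. Smad6 interferes with Smad1/5 activation by type I BMP receptors, so more Smad6 should mean a weaker response to the same ligand dose. Level ALK2 argues against depletion of that receptor, and level Smurf1 argues against induction of that ubiquitin ligase, although abundance does not report either protein's activity. The steady loading control and selective changes are inconsistent with a general loss of protein.

These parallel changes suggest a pathway from AMPK through Smad6 to reduced BMP signalling, with the causal links still to be established. The next step would be to knock down Smad6 and see whether phospho-Smad1/5 recovers, then deplete AMPK and see whether metformin still raises Smad6. As it stands, the result identifies metformin, at cell-culture doses, as an inhibitor of BMP6 signalling in these preosteoblasts.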